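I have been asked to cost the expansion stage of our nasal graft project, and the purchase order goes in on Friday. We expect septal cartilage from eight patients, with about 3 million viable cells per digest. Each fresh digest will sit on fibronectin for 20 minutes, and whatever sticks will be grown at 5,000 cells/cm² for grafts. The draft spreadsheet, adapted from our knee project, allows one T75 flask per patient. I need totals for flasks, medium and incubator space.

I should budget for about 55% of the cells attaching, and buy enough for 70%. The spreadsheet's single flask reflects the articular rate of roughly 10%, which could leave us fivefold short. Progenitor frequency would mislead me even further.

Area equals viable input times attached fraction, divided by seeding density. Each patient should give 1.65 million cells, possibly 2.1 million, needing 330–420 cm². That means six T75s each, or 48 for the first seeding, with medium and shelving to match.

The estimate comes from one laboratory and results elsewhere are mixed, so I will revise it after our first digests. I will subtract the cells in the supernatant and washes from the input, then confirm by microscopy.

I also need flasks for unattached and unsorted cells. All three populations tend to grow alike and acquire similar stem cell markers, and attached cells have no demonstrated matrix advantage over unsorted ones. Since evidence conflicts on collagen expression and on unattached cells' multipotency, I will cost a passage-matched comparison of all three. Unsorted cells may serve our grafts perfectly well.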